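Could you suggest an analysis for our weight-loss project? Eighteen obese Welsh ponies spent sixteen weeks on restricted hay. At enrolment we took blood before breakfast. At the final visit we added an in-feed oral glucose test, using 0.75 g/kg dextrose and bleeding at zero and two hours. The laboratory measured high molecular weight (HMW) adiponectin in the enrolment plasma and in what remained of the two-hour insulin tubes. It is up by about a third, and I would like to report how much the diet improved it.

Start by finding the final visit's zero-hour plasma. The glucose meal itself can raise HMW adiponectin by roughly 20–50% within two hours, even while total adiponectin appears steady. Your entire increase could therefore come from comparing resting blood with post-test blood.

1. Confirm that hay and concentrates were withheld for at least three hours before the enrolment and zero-hour draws.
2. Assay HMW adiponectin in the zero-hour plasma, and subtract each pony's enrolment value. This is the change over the diet period that you should report.
3. Separately, subtract each final zero-hour value from its two-hour partner. Apply a Wilcoxon signed-rank test to these differences and compare their size with your apparent improvement.

If those tubes are gone, resample before breakfast, with the same feed withdrawal, while the ponies are still on the diet. Failing that, state that diet and sampling effects cannot be separated.

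Please don't subtract a standard percentage from the existing results. Some ponies rise considerably and others not at all, so no single factor recovers their resting concentrations.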